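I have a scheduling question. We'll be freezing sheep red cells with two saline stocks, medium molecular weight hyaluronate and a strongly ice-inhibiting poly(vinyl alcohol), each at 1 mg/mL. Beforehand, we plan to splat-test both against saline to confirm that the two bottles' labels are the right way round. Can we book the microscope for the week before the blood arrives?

That timing means assaying additives without something they will later be mixed with, and activity that depends on the mixture would go unseen. Hyaluronate can indeed inhibit recrystallization among red cells while looking inactive alone, so such data couldn't exclude that mechanism of protection.

You are only asking which bottle is which, however. In saline, your poly(vinyl alcohol) should give small grains and hyaluronate should resemble the blank. Nothing that either later does among cells can change that identification.

Book the earlier week. Run both stocks and saline in triplicate, annealing each splat for 20 minutes at −8 °C. Nine splats need three hours of annealing, so a day will cover the work comfortably.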